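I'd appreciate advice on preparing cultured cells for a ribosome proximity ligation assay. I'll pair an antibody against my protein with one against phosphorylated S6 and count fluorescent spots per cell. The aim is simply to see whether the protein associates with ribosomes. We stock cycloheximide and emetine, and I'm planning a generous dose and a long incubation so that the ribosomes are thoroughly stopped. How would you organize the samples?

Organize them around cells that receive no inhibitor, because stopping ribosomes harder can cost you signal. With one RNA-binding protein in HeLa cells, the association is detectable without any drug, and spots decline after emetine or an hour of cycloheximide at 200 µg/ml. They are preserved after 100 µg/ml cycloheximide for 15 minutes. Whether other proteins and cells follow suit remains open.

1. Set up the untreated reference and a background control, such as the tag alone if your protein is tagged.
2. If you need to stabilize ribosomes, add a sample with the 15-minute treatment. Follow both the dose and the time, since it isn't known which matters more.
3. Process the samples together and compare spots per cell.
4. Before attributing any decrease to release, measure your protein and phospho-rpS6 in each condition, and see whether the protein leaves the ribosomal fractions of a sucrose gradient.

Carry the mild treatment forward if it gives the same signal as untreated cells. If it gives less, fix your cells without a drug.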